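When does a dark cell mean an unaffected cell? With a fluorescent reporter virus that fuses cultured cells, you cannot assume it does. Dying cells lose their glow, so the most advanced infections are scored as no infection at all.

Nor need darkness mean absence. Mouse inner ear cultures given high-dose cisplatin keep their hair cells but nearly lose the protein used to count them, probably through blocked synthesis. In each case, injury disables the means of detection.

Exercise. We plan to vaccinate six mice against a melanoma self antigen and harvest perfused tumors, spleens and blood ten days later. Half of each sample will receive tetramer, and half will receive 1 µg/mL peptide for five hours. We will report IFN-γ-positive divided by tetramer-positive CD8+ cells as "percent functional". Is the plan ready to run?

Solution. The calculation assumes that impaired cells remain detectable, but where impairment dims the identifying signal, they are counted as absent. Tetramer binding corresponds to the viral glow and the hair cell protein. It can fail in these tumors, probably through low receptor density or affinity, while strong peptide still elicits some IFN-γ. The denominator can shrink more than the numerator, making poor cells look excellent.

The plan needs revising. Fused cells and hair cells can be recounted by structure, but specific T cells have no distinctive shape, and neither assay supplies their total. Replace "percent functional" with the two background-subtracted frequencies for each tissue. Add tenfold peptide dilutions, normalized to a confirmed top-dose plateau, to reveal reduced avidity. Among IFN-γ-positive cells, compare IFN-γ intensity, TNF-α coproduction and CD107a exposure between tumor and spleen.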